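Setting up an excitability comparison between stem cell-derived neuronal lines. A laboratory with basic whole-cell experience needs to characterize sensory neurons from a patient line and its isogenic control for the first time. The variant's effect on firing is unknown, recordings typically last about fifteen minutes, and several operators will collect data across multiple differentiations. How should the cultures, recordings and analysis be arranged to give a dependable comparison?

Use one fixed current clamp protocol, blind the operators, and treat the differentiation as your replicate. Grow both lines side by side in at least three, preferably five, differentiations, recording 15 to 20 cells per line from each at matched ages. Every operator should record both lines each day. Add independent clones if available.

Use potassium gluconate internal, 3 to 5 megohm pipettes and a fixed temperature. Allow three minutes after break-in, balance the bridge, and record a minute without injected current. Then, from -60 mV, measure input resistance, find rheobase in 5 to 10 pA increments, and run one-second steps to four times rheobase, followed by one-second ramps of increasing size up to a fixed ceiling. This should fit within twelve minutes if you bracket each rheobase coarsely first, and catches repetitive firing changes that rheobase misses. Ramps give sodium channels time to inactivate, so they may reveal a sodium current difference that abrupt steps hide.

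Pilot the current range, then fix your primary outcome, such as area under the spike count versus current curve. Exclude on recording quality, for example access above 20 megohms or drifting over 20%. Avoid a strict resting potential cutoff, since depolarization could be the phenotype. Likewise, keep cells that fire to steps but not ramps, report their proportion, and score their ramp rheobase as above the ceiling.

Analyze with a mixed model accounting for differentiation and operator, and plot each differentiation separately. Check capacitance and sensory markers, because unequal maturation can mimic a variant effect. If firing runs down, use perforated patch. If spontaneous activity looks like the main difference, multielectrode arrays will sample it better.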